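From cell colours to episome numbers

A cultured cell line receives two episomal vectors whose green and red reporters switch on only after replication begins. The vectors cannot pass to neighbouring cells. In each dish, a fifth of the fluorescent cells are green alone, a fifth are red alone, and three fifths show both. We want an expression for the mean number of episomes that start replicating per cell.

Let founders arise independently, with Poisson mean λ and green share p. A cell lacks green with probability exp(−pλ) and red with probability exp(−(1 − p)λ).

Unequal shares would make one single-colour class larger and bias the usual conversion downwards. Here those classes are equal, so p = 1/2 and the conversion holds.

Writing q = exp(−λ/2), the double-positive fraction among fluorescent cells is

f = (1 − q)²/(1 − q²) = tanh(λ/4).

Therefore λ = 4 artanh(f), and f = 0.6 gives an average of about 2.8 detectable founders per cell.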